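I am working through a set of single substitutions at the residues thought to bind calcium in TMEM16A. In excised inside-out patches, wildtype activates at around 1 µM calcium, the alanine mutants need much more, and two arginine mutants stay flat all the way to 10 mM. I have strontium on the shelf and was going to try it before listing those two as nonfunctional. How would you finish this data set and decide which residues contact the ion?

Try millimolar cadmium before you list them. A positive control should be the activator your mutations disturb least, and wildtype potency does not tell you which that is. Strontium works at micromolar levels on wildtype, but it is a hard, oxygen-seeking ion like calcium and suffers from the same substitutions. Cadmium needs about 1 mM for half activation of wildtype, yet generally stays within the submillimolar to millimolar range in single mutants. It works on alanine and arginine substitutions, so you need not engineer a cysteine.

1. Make up 140 mM NaCl, 10 mM HEPES and 10 mM CdCl₂ at pH 7.2. Leave out all chelators, including EGTA, because they bind cadmium. Do not economize with a micromolar test dose, which would hardly open even wildtype.
2. Titrate wildtype and both arginine mutants from 10 µM to 10 mM cadmium at +60 mV. Fit I = Imax/[1 + (EC50/c)^h], where c is the concentration and h is the Hill coefficient. If the curve is still climbing, quote the EC50 as a lower bound.
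3. On subsequent patches, finish the calcium series before switching to cadmium. Confirm that the current washes out and that untransfected membrane gives none.
4. If cadmium opens a mutant that calcium could not, report that it reaches the membrane and can open but has defective calcium activation. If both fail, leave the question open, since rundown alone could explain that.

For the contact question, compare several substitutions at each position using all three ions. Shifts that differ between ions, together with a severe effect of reversing the charge, point toward direct coordination but fall short of proof.

Avoid calling the cadmium response 100% activation, because some mutants are unsaturated at 10 mM. It also does not mean that the calcium site is undamaged. If you later combine mutations, screen chemically varied ions afresh.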